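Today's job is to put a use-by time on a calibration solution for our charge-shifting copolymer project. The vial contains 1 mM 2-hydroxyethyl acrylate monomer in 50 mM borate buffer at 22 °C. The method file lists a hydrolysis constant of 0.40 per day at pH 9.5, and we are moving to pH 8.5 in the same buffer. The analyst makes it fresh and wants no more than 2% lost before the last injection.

I would distrust a hydroxide correction for our dimethylaminoethyl acrylate copolymer. Its esters sit among amino groups, respond unexpectedly weakly to bulk pH and hydrolyse fastest early on, so it needs separate rates for each phase. But this vial holds only a small, neutral ester in excess alkaline buffer, with no charged chain around it. I can use normal base-catalysed kinetics. One pH unit lower gives 0.040 per day, and −ln(0.98)/0.040 is about half a day. The label will say twelve hours from preparation.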